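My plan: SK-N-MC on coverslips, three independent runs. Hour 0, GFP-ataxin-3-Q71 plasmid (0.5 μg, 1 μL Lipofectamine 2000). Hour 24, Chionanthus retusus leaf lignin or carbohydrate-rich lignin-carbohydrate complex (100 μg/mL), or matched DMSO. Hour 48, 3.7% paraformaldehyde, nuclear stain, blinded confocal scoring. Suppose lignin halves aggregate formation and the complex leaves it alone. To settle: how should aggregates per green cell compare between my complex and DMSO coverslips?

The signal begins as plasmid, whose delivery could bias counts if the leaf preparations changed which cells took it up. However, uptake is largely finished well before treatment at hour 24, so all arms start from equivalent populations. Scoring per green cell further absorbs differences in the fraction transfected.

The expressed protein then stays diffuse, is degraded or enters inclusions. Paraformaldehyde retains both diffuse and aggregated protein, but detached cells are left behind in the washes. The complex would have to remove a substantial share of inclusion-bearing cells to create a false reduction. Nothing here suggests such toxicity, and green cells per field provide a check.

At imaging, retained lignin-containing material could add autofluorescent spots. To inflate the count, it would have to survive washing, lie within green cells and rival GFP inclusions in brightness. A carbohydrate-rich complex should mostly wash away, and internalised residue should be dim at settings suited to those very bright inclusions. A treated, untransfected coverslip would confirm this.

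Aggregates per green cell should therefore be about the same on complex and DMSO coverslips, giving a ratio near one. Lignin should give roughly half the DMSO value, or somewhat more if inclusions formed before hour 24 persist.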